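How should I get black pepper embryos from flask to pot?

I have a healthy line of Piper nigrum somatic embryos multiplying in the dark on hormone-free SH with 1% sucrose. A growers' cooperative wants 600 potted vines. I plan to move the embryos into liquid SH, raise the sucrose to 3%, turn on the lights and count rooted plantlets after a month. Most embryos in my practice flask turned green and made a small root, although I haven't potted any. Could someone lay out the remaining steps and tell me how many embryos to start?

Best answer: Use 3% glucose in place of all the sucrose for conversion. In black pepper, the sugar at this stage largely decides root quality and survival in soil. Sucrose gives respectable plantlet counts, but the embryos keep proliferating and the plantlets are glassier, with weak taproots. Expect to lose about half at hardening, even after a charcoal rooting passage. Glucose gives thick, branched taproots, and nearly all such plantlets should survive direct potting in a controlled room.

1. Keep multiplying in darkness on hormone-free SH with 10 g/L sucrose, because 3% glucose suppresses multiplication.
2. Make full-strength, hormone-free liquid SH with 30 g/L glucose. Adjust to pH 5.8 and autoclave at 121°C for 15 minutes.
3. Add about 50 mg of torpedo to cotyledonary embryos to 50 mL in each 250 mL flask. Shake at about 25°C under 16-hour days, replacing the medium after 15 days.
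4. Around day 30, pot green plantlets with thick taproots in equal parts sand and potting soil. Send only poorly rooted ones to solid Woody Plant Medium with 2% sucrose and 0.1% activated charcoal.
5. Cover the pots with moistened clear bags for 15 days, at about 25°C and 70% room humidity under 16-hour days.

The evidence is limited to one laboratory and two related varieties, and greenhouse survival may be lower. Before committing your stock, take at least three flasks per sugar through hardening. Score taproot thickness, branching and glassiness, since counting anything with a root hides the difference.

Pick the route with the higher overall yield, which is the conversion fraction times the survival fraction. Then divide 600 by that yield. If yours came to 0.9, for example, you would need about 670 embryos.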